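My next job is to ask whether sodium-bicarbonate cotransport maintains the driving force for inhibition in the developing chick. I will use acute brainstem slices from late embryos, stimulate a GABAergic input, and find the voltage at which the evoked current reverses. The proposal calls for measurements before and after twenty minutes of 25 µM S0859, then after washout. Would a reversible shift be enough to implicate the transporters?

It would not, because washout only tells me that the drug was responsible. In mature cultured hippocampal neurons, 50 µM S0859 blocks postsynaptic GABA-A responses within minutes, and those are the currents I intend to measure. Whether it does so in slices, in young neurons or at half that dose is not established, so I have to find out in my own tissue.

I will begin with slices of the same age, stop spiking with 1 µM tetrodotoxin, and apply the GABA-A agonist isoguvacine focally at 30 µM. I will record its responses before and during 25 µM S0859, following them for the whole twenty minutes.

If they shrink, this drug cannot establish a transporter role in my measurement. If they stay steady, receptor block is an unlikely explanation, but I will still need agreement from an independent manipulation, such as a genetic one validated in chick.

The agonist recordings therefore go first, and I will name the transporters as the cause only when both conditions are met.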